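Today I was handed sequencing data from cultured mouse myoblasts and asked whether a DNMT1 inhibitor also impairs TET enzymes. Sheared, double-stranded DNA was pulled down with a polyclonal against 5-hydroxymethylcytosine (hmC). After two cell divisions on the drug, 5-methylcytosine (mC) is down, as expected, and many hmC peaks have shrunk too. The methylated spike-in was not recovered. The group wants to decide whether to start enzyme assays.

I can't blame TET yet. Losing methylation could replace hmC/mC pairs with hmC/C, which an antibody may barely bind despite their equal hmC content. The spike-in misses this, because mC can aid recognition from the opposite strand without being bound alone. That evidence comes from only one polyclonal, so I'll titrate ours against matched hmC/mC, hmC/C and mC/mC duplexes, comparing shifted/(shifted + free) on native gels. Above all, I'll repeat the pull-down on denatured DNA with an IgG control. If the drop disappears, changed partners probably explain it.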